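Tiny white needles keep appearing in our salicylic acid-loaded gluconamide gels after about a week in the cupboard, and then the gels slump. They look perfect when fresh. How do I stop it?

My best bet is that the gluconamide itself is crystallising. Simple alkyl gluconamide gels are often metastable, and their fibres gradually convert to crystals, which explains both the needles and the slump. The other strong candidate is salicylic acid, which also forms needles and dissolves to only about 2 mg/mL in water at room temperature, so a loading that dissolves hot can come out days later.

To tell them apart, pick out a few needles, rinse briefly with ice-cold water, dry them and run a proton NMR in DMSO-d6. Sugar and alkyl signals mean gelator, while aromatic signals mean salicylic acid, which also melts at about 159 °C. Both together suggest adhering gel, a mixture or a cocrystal, which powder diffraction can help resolve. Alongside that, store a drug-free gel and a gelator-free drug solution and see which grows needles.

If it's the gelator, try replacing 5 to 20% with a gluconamide of different chain length to frustrate crystal packing. A little polymer, such as 0.1 to 1% PVP or HPMC, is also worth screening. If only the loaded gels grow gelator crystals, the drug is promoting the conversion, so try a lower loading too.

If it's salicylic acid, keep the loading below about 80% of its solubility in your vehicle at the lowest storage temperature. For more drug, raise the pH to around 4.5 to 5, where it is mostly the far more soluble salicylate, although this changes release and reduces skin penetration. If you need the free acid, try 10 to 30% propylene glycol and check that the gel still sets.

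Either way, dissolve everything fully, filter hot to remove seeds, and store tightly sealed at a steady temperature. Don't assume the fridge will help, as cooling lowers solubility. Seeding a spare vial of each trial with a needle exposes weak formulations sooner. If you need months of shelf life and crystals persist, switch to a polymer gelling agent such as hydroxyethylcellulose.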